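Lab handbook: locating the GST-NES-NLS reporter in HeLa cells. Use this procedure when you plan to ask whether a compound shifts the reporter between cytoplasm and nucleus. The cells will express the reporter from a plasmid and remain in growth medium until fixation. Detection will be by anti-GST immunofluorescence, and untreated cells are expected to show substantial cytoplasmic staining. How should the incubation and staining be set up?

Treat the cells in ordinary medium without detergent, then fix, permeabilize and stain as usual.

Trace Triton X-100, at 0.01%, is useful when recombinant GST cargo is added to semi-permeabilized HeLa cells and leaves cytoplasmic background that obscures transport. In this procedure, intact cells make the reporter themselves. There is no transport mix, and reporter in the cytoplasm is part of the distribution being measured.

1. Seed and transfect all coverslips together, leaving some untransfected. Matched cultures keep expression comparable, while untransfected cells show how much signal comes from the antibodies and autofluorescence.

2. Add compound or vehicle in growth medium for equal times. Transport will then take place in living cells with their own factors.

3. Include a coverslip treated with an export inhibitor such as leptomycin B. A shift into the nucleus confirms that the reporter is shuttling and that you can detect a change.

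4. Rinse briefly and fix with formaldehyde. Fixing before opening the membranes retains the soluble cytoplasmic reporter.

5. Permeabilize the fixed cells with 0.25% Triton X-100. Antibodies need to reach the nuclear reporter, and this dose lets them in, whereas 0.01% would not.

6. Block, apply anti-GST and then the fluorescent secondary antibody, washing after each antibody. Add a DNA stain so that nuclei can be outlined even when they contain little reporter.

7. Image every condition with the same settings and avoid saturation. Clipped pixels would distort the comparison between compartments.

8. Subtract the corresponding untransfected signal from each compartment, then divide nuclear by cytoplasmic intensity for each cell. Compare cells with similar expression, since very high levels can change localization.

Count the corrected cytoplasmic staining as real reporter, and report each compound's ratio against the vehicle control.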